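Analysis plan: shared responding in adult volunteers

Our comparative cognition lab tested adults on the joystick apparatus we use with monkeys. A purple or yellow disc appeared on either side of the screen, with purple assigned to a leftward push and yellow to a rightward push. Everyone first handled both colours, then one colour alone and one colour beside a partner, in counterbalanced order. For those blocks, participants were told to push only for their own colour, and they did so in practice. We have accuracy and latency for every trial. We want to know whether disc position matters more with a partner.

We will use the standard comparison of compatibility effects across conditions.

That comparison can mislead when subjects trained only to choose between two responses make the remaining response on every solo trial. With balanced trials, they score 50% whether the stimulus is on the compatible or incompatible side. The solo effect is then forced to zero, and any joint effect looks social. Such subjects need go/no-go training first. Our participants were instructed to respond to one colour and followed that instruction, so they already withhold selectively. No retraining or additional sessions are needed.

1. We will code a trial as compatible when the disc appears on the side of the response assigned to its colour.

2. Our descriptive table will give accuracy, latency and response rates to each colour by participant and condition. Reports of indiscriminate responding are mixed across animal labs, and this routine table lets readers check for themselves how our subjects behaved.

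3. We will fit a binomial mixed model to trial accuracy, with compatibility, condition, their interaction and block order as fixed effects, and with random effects for participants and pairs.

4. Because adults make few errors on such tasks, we will also fit a corresponding linear mixed model to the log latencies of correct pushes.

5. We will report the compatibility effect in each condition with its confidence interval. The planned contrast is the joint effect minus the solo effect, tested directly through the interaction.

A solo effect near zero with a narrow interval will be read at face value, as little influence of position when working alone. A larger joint effect will mean that position matters more beside a partner. Attributing that increase to representation of the partner's actions would require a matched nonsocial control, since a neighbour also provides a spatial reference.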